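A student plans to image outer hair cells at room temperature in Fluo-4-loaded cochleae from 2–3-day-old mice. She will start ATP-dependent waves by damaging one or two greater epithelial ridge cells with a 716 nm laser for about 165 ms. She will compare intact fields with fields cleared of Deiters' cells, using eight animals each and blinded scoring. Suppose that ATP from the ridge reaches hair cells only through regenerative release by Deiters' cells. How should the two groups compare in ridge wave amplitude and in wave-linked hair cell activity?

Fluo-4 reports calcium in any loaded cell, so I first ask whether Deiters' cell fluorescence could be mistaken for hair cell activity. Removing those cells would then reduce the signal even without a relay. However, hair cell bodies are readily resolved, and their brief transients differ from slow supporting-cell waves, so careful outlines should keep this contribution small.

Could laser injury be a misleading substitute for spontaneous waves? It may release more ATP, but it recruits the same purinergic machinery. To spoil the comparison, it would have to bypass Deiters' cells, which is unlikely from one or two damaged cells when ridge ATP requires that relay. Both groups also receive the same stimulus.

Clearing could silence hair cells by injury, but careful removal can spare them, and continuing spontaneous transients would show that they remain excitable. Without a relay, those healthy cells would still follow the waves.

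I therefore expect similar ridge wave amplitudes in both groups, because the ridge lies upstream of the removal. Intact fields should show increased, coordinated hair cell activity during waves, while cleared fields should lose most or all of that increase and retain some uncoordinated spontaneous activity.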